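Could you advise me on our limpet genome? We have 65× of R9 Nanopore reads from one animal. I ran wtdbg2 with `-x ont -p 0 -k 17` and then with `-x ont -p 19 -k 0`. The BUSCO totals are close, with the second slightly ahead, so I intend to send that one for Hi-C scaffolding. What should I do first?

Keep both for now. Your runs used ordinary and homopolymer-compressed seeds, which can assemble different genes and leave different gaps despite similar scores. Compare the complete BUSCO identifiers, and align the contigs. If the runner-up supplies extra genes or bridges, combine the two with quickmerge, making the more complete one the query. Before polishing any of them, check that the result exceeds both in completeness and contiguity without excess length or duplication, since the benefit is not established for molluscs. Then polish, purge haplotigs and scaffold.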